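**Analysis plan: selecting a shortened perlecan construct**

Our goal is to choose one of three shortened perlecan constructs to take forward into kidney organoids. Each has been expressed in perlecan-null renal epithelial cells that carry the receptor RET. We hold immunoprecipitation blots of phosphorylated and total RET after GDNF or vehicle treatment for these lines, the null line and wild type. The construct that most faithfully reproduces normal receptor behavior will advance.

Ranking will wait until surface RET has been measured. A construct could match wild-type phospho/total while leaving too few receptors exposed, each excessively activated. Normal total RET would not reveal this, and we could advance an incomplete rescue.

Stimulations will be repeated with matched, GDNF-free dishes, which show the accessible pool before ligand-induced uptake. These will undergo labeling with cell-impermeant biotin, quenching, lysis and streptavidin pull-down. Within each repeat, we will express three quantities as fractions of wild type:

- R is phosphotyrosine over precipitated RET, less vehicle.
- S is pulled-down RET over a surface control verified as constant among lines.
- T is RET in the input lysate.

Phosphorylation per surface receptor, R × T/S, will be computed before pooling repeats and tabulated with R and S. We will select the construct whose largest fold departure from wild type across these three reported measures is smallest. Surface levels of the coreceptor GFRα1 and a downstream response will inform close calls.

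Evidence for matrix-dependent redistribution is limited and may not extend to RET. If S/T proves equal across lines, the correction adds nothing to R.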